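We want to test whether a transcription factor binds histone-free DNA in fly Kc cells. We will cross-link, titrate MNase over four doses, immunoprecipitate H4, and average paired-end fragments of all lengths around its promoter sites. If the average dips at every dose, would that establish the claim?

Your test recognises a particle only if it makes a substantial signal. Any such standard overlooks real cases whose output is small. In mammary cultures, counting visible organoids misses progenitors that make tiny clones, and those wells need an assay of their own.

Fragile nucleosomes are your tiny clones. Even the lightest digest cuts them into short pieces, which may be only a few percent of the library. Intact neighbours dominate the average, so you could get a dip at occupied sites and wrongly call them histone-free.

Replot using only fragments under 140 bp, normalized to that class's total in each digest. Look for a peak over the binding sites at the lowest dose, and check whether it fades at higher doses before deciding what occupies them.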